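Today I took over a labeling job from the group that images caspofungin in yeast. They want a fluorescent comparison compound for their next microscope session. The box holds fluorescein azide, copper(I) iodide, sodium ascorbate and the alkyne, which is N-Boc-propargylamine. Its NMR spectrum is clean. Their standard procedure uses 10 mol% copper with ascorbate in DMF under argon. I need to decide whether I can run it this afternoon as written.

A Boc-protected alkyne from the caspofungin bench makes me pause. With the peptide itself, protection doesn't guarantee coupling, probably because its closely packed hydroxyls and amides go on binding the catalyst. For that substrate, or anything known to bind transition metals, I'd begin with 2,2′-bipyridine in the flask. I'd also test it against a ligand-free sample, since the findings behind that habit are few and conflicting.

But my alkyne is just N-Boc-propargylamine. It is a small molecule with a single carbamate and no cluster of donor groups to wrap around copper. No caspofungin goes into this reaction, so I have no reason to alter the procedure.

I'll dissolve the alkyne and azide in degassed DMF, add the usual copper and ascorbate, and stir under argon with foil around the vial. At two hours I'll take the routine LC-MS sample and look for a fluorescein-containing peak whose neutral mass is the total of the two reactants. When conversion is complete, I'll purify it and pass it on.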